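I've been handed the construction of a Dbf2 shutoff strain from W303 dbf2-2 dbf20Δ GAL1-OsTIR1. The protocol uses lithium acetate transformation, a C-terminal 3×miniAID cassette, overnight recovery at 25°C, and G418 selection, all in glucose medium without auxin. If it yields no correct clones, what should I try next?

Most people would fear premature degradation, but glucose represses OsTIR1 and there is no auxin.

What remains is the permanent addition to an enfeebled, indispensable protein. Anything attached to a molecule can change what it touches, even before being put to use. A capture tag built into an RNA-binding probe, for instance, raises unwanted capture, probably by sticking to RNA itself. My idle degron probably hampers Dbf2-2, and with Dbf20 absent, I'd lose precisely the cells that integrated correctly.

Cutting down to one repeat is tempting, but that version is lethal here too, also uninduced. Instead I'll change the recipient, and do so from the outset. I'll integrate dominant CDC14-TAB6-1, which relaxes the need for Dbf2 in releasing Cdc14, verify it by sequencing, and only then add the three repeats. Spotted at 30°C, the clones should fail only on galactose with 0.1–0.25 mM auxin.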